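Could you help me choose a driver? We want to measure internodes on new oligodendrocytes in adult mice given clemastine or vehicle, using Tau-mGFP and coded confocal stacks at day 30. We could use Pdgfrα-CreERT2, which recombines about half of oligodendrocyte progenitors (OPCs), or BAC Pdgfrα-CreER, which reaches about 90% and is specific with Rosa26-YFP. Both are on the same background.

Biased selection of cells is the usual worry, but your coding handles that. I'd look harder at the fact that the stronger driver's credentials come from a different reporter. Labeling depends on both alleles together, and a new reporter may reveal cells that the old one never showed.

With Tau-mGFP, that stronger line (Kang) can give widespread, apparently nonspecific GFP at days 7 and 30, even with one tamoxifen dose. The evidence is slim, and the suggested source, tau-expressing neurons, is unverified. Still, you risk being unable to assign internodes to any cell.

Take your first option, the Rivers line, and check its provenance because the names are so alike. Pilot it on both days with vehicle-only and Cre-negative mice, requiring separable cells. Some OPCs will be green along with their progeny, so measure only PDGFRα-negative cells with internodes. Then confirm any effect on oligodendrocyte production using Kang without Tau-mGFP: supply EdU at 0.2 mg/mL in the water from day 7 for about 24 days, and count cells positive for EdU and CC1.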